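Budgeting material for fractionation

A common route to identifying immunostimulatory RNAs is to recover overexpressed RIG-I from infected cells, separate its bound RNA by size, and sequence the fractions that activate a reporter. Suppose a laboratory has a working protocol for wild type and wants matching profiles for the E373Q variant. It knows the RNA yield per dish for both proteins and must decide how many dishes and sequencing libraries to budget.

The budget depends on recovered activity, and E373Q should be expected to supply almost none. Scaling by yield assumes that the usual viral ligands are present beneath extra host RNA. A sensor unable to hydrolyze ATP, however, releases host duplexes poorly. Abundant rRNA appears to occupy it at the expense of viral ligands, and fractionation cannot restore molecules that were never captured.

Assay unfractionated RNA first. Transfect equal masses, subtract a control pulldown, and use a wild-type dilution curve to obtain relative activity per mass, A. Multiply by Y, the relative RNA yield per recovered protein. At equal protein recovery per dish,

mutant dishes = wild-type dishes/(A × Y).

Pure dilution would require no extra dishes. The likely outcome is instead a background signal, which gives only a minimum dish count and no assurance that any scale will suffice. Budget activity-guided libraries for wild type alone, and characterize the mutant's RNA in bulk.

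Because the mechanism is inferred, check viral RNA in inputs and pulldowns and test a mixture for inhibition before attributing the loss to competition.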